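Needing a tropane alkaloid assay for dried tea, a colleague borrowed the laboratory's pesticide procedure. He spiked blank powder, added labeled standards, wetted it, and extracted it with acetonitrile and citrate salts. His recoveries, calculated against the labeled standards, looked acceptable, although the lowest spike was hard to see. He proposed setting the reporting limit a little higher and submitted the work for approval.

The limit should not be raised until he has tried omitting the water. Citrate buffering leaves these bases more than 99% charged, so the lower layer probably carries much of his spike into the waste. His recoveries offer no reassurance, because the labeled standards would follow it and leave the ratios intact.

He should take 2.5 g of dry spiked tea, add 20 mL of acetonitrile only, vortex for a minute and shake for half an hour. He can then add about 1.6 g of the salt mixture, centrifuge and finish the cleanup as before.

A wetted set with the same acetonitrile volume belongs in that run, because the evidence against water is modest and teas differ. For both sets, dividing raw areas from spikes added before extraction by those from spikes added afterward will reveal the true loss. Comparing the latter with solvent standards will reveal suppression. He should keep the water only if these figures favor it, and should verify his choice on naturally contaminated tea against acidified aqueous methanol.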